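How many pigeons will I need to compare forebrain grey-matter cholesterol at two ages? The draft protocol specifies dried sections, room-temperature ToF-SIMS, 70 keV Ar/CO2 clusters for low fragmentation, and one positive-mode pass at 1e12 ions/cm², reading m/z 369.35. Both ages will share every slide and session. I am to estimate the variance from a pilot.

Day-to-day drift shouldn't masquerade as an age effect, since the groups run together.

My calculation does, however, rest on a probe picked for how little it destroys. With exposure capped, signal also depends on how much gets released and ionised, so a mild probe may deliver very little. If Ar/CO2 does that here, my pilot will largely measure counting noise, and I'll request extra birds to compensate for a beam.

Softer isn't necessarily brighter. In dried brain, 40 keV C60 gives more m/z 369 despite breaking more molecules, perhaps through greater sputtering, though labs' results differ, and at 20 keV C60 too can nearly lose grey matter. I suspect pigeon tissue behaves similarly, but rankings vary with sample and polarity. Before fixing numbers, I'll try water clusters, about 20,000 molecules at 70 keV, against both beams on spare sections at equal dose. I'll average five grey and five white areas apiece, then run the pilot with whichever shows grey matter best.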